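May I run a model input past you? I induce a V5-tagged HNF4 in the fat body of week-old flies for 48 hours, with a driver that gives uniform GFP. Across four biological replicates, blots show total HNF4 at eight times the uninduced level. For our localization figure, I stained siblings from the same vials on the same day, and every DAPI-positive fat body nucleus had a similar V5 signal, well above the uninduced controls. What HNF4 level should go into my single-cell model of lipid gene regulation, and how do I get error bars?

The standard approach is to give every cell the blot's ratio, and its weakness is that a blot reports only a mean. When a protein accumulates in a minority of cells, as it can even under a driver with uniform GFP, that mean is too low for the responders and too high for everyone else. One then needs the responding fraction, f, to turn the bulk ratio B into 1 + (B − 1)/f, taking the other cells as unchanged.

Your V5 images rule that situation out. They show the induced protein itself, in matched flies, at a similar level in all the nuclei identified by DAPI. With f equal to one, the expression reduces to B. Use eightfold, and proceed as follows.

1. Take the band intensities from exposures within the linear range, subtract background, and normalize each lane to its loading control or total protein.

2. Divide each induced value by its matched uninduced value. Use the total HNF4 bands for this, since the tag doesn't report the endogenous baseline.

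3. Take logarithms of the four ratios and calculate their mean and standard error. The 95 percent confidence interval is the mean plus or minus 3.18 standard errors, using the t distribution with three degrees of freedom. Transform the mean and both limits back to fold changes.

4. Set uninduced HNF4 to one in the model and induced HNF4 to your estimate of about eight. A single population of cells is appropriate.

5. Repeat the run across the confidence interval to see how much the blot's uncertainty affects the predicted lipid gene response.

6. In your methods, state that the per-cell level came from the bulk protein ratio, and cite the localization figure as showing even accumulation at this age, dose and induction time.

You can do all of this with the data you already have.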